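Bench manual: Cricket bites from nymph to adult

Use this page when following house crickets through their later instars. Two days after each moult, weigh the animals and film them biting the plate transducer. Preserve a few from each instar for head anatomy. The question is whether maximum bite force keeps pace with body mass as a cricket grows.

Bite force depends on how far the jaws are open, and a growing cricket may meet the same plates at ever narrower angles. A raw growth exponent could therefore partly reflect posture.

1. Read each angle from the film, and standardise force for sensor alignment, sensor leverage and bite position, so that readings are comparable.

2. Using cricket anatomy and muscle parameters, fit force-angle curves with one optimum throughout growth, with an optimum per instar, and with one optimum plus size-dependent stress or curve width. Neither a fixed nor a moving peak can be taken for granted across moults.

3. Under each model, divide force by the predicted fraction of peak force, then regress its log on log mass. This shows how much the choice matters.

4. Predict bites left out of the fit, because extra parameters can tighten a fit without being right.

5. Quote one exponent, from the simplest model that predicts best, when the slopes agree or a clear winner peaks within your measured angles. In all other cases, quote the span of slopes.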